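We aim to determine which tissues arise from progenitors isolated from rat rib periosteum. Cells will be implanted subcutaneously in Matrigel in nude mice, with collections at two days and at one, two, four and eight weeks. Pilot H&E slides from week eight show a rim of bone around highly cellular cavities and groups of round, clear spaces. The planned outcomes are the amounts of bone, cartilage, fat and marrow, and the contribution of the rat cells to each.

**Allocation.** Every harvest will supply paraffin, frozen and fresh material. This must be arranged beforehand, because lipid lost during paraffin processing cannot be recovered.

**Identity of clear spaces.** This analysis takes priority. Retained gel can imitate adipocytes even at eight weeks, so scoring on H&E could create an entire lineage that never formed. We will stain for perilipin and perform Oil Red O on frozen sections. Each run will include fat-containing tissue prepared identically, and will be repeated if that control fails.

- Spaces with perilipin-positive rims and supporting lipid staining will count toward fat area.
- Spaces negative for both will be recorded as non-adipocytic, probably residual matrix.
- Untested or conflicting spaces will remain undetermined and support no claim of adipogenesis.

**Identity of cavities.** Implants attract inflammatory cells, so cellularity alone will not qualify. Alongside host femur, we will look for erythroid, granulocytic and lymphoid precursors, megakaryocytes, and sinusoids holding red cells. Endomucin and CXCL12 staining will provide supporting evidence of vessels and stroma.

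Fresh samples will undergo flow cytometry for lineage-negative, Sca-1-positive, c-Kit-positive cells. CD34 and CD16/32 will resolve myeloid and erythroid progenitors in the lineage-negative, c-Kit-positive, Sca-1-negative gate. Late progenitors may be as rare as roughly one cell in a thousand, so we will record as many events as possible. Across harvests, we will check that early neutrophils and macrophages recede while progenitors remain.

**Origin.** Rat RT1a will be paired with osteopontin for bone, collagen II for cartilage, and perilipin for any fat. Cartilage will be sought at one and two weeks, before bone replaces it. Mouse-specific CD45 will mark host blood cells. Confirmed tissues will be expressed as fractions of graft area.

**Interpretation.** The attribution to gel rests on limited, indirect evidence, so cell-free plugs will be examined for similar spaces. Finding no fat will not rule out adipogenic capacity. Cavities will be called marrow-like at most, since a functional niche requires proof by long-term reconstitution.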